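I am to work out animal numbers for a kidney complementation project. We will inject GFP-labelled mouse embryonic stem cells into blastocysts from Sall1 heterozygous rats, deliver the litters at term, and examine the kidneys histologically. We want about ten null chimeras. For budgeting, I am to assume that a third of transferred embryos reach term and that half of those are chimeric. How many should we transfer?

The arithmetic assumes that the animals I want will still be there at the end. If success itself shortens survival, a final census misses it, however many I start with. Rat cells in Osr1-null mice behave that way: kidneys require around 30–40% tail chimerism, such embryos reportedly last no longer than E14.5, and collection has to be at E13.5.

That deadline belongs to rat cells developing in a mouse, though. Ours are mouse cells in a rat, where rescued animals can reach term, so the ordinary calculation holds.

A third surviving, half chimeric and a quarter null gives one useful pup per 24 embryos. I will budget 240 embryos for an expected ten null chimeras, and book the dissections for term.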